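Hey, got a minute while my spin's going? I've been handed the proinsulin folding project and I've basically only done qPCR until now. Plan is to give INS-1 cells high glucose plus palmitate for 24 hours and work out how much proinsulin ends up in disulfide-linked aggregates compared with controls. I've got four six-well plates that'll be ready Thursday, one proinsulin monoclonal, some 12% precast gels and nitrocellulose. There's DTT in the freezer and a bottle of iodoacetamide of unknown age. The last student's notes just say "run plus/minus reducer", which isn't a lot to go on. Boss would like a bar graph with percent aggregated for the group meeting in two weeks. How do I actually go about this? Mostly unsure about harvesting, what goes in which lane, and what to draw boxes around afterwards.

You'll block free thiols at harvest, then run each lysate with and without DTT. Disulfide-linked proinsulin forms a ladder or smear that DTT collapses to the roughly 9 kDa monomer. Order N-ethylmaleimide (NEM) today, since old iodoacetamide may fail and let disulfides form during lysis. Get 4 to 12% Bis-Tris gels and 0.2 µm nitrocellulose too, although your gels will do if they're Bis-Tris, run in MES.

Use one plate as a pilot and the rest for three runs, ideally reseeded on separate days, with three wells per condition. Try 25 mM glucose plus 0.4 mM BSA-bound palmitate against normal medium with matched BSA and vehicle.

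Rinse on ice with PBS containing fresh 20 mM NEM, then scrape each well into 150 µl RIPA with NEM and protease inhibitors. Spin cold for ten minutes at 12,000 g and run a BCA assay. Split into reductant-free sample buffer, add 100 mM DTT to half, and heat both at 70 °C for ten minutes.

Load about 15 µg per lane: ladder, non-reduced controls and treated samples, two lanes of plain sample buffer because DTT spreads, then the reduced set. Pool replicate wells if space is short. Before transfer, soak the gel in 100 mM DTT for ten minutes at about 60 °C, because folded monomer is often under-detected, inflating your percentage. Keep the wet transfer to about 45 minutes at 100 V, and stain for total protein.

On an unsaturated image, draw one box around the monomer and another from the dimer to the top of each non-reduced lane. Subtract background and exclude bands that persist with DTT. Percent aggregated is 100 times the upper box divided by the sum of both. The reduced lanes, normalised to the stain, show whether total proinsulin changed. Don't count their extra monomer as aggregate, since DTT can also make existing monomer easier to detect. Plot one point per run over your bars, labelled as percent of proinsulin signal in disulfide-linked complexes, and expect some in the controls too.

In the pilot, check that your two boxes add up to roughly the matching reduced lane's signal. If they fall well short, monomer may still be hidden, so try more DTT in the soak. Failing that, run a diagonal gel: cut out an unblotted non-reduced lane, reduce it, run it sideways into a second gel and blot. Use the monomer spot on the diagonal and the spots released from larger species as your two boxes.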